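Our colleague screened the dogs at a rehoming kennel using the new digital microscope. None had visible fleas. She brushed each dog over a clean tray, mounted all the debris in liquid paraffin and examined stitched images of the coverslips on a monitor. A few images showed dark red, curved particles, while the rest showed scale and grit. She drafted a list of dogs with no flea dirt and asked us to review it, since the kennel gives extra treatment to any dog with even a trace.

Her positives are useful, but the negatives need another look. A camera still shows a tiny fragment surrounded by debris in oil. On wet paper, the blood in that fragment spreads into a halo, which is probably why paper reveals more traces. With lightly contaminated dogs, a slide of half the debris can miss approaching half of the positives found by both methods together. That estimate rests on limited evidence from ordinary microscopy, so she should record both results to see how her instrument compares.

The oiled material cannot be reused. She should brush the negative dogs again, vigorously and all over, discard hair and bloody crusts, and halve the dry debris. One half goes on white blotting paper with three drops of water. After ten minutes of drying, she should tap the back and look for reddish halos. The other half goes in paraffin for imaging across the whole coverslip. One halo or one characteristic particle makes a dog positive. Where only the paper reacts, she should check for bleeding scratches.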